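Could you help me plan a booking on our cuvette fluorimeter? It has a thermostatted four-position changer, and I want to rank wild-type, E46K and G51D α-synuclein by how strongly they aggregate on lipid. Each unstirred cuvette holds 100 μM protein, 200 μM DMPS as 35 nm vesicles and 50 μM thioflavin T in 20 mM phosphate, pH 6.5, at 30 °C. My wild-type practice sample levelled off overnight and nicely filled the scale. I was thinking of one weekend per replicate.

Your signal arises as dye binds to fibrils, and on DMPS these can develop in stages separated by days of silence. G51D may sit at baseline for about 200 h, while E46K can climb three times, the last after roughly 300 h. Both can end up 50 or more times brighter than wild type, so a weekend could give you the reverse of the late order.

1. Book 600 h and record every variant for at least 400 h. Add 0.01% sodium azide, seal the cuvettes tightly and read every 20 minutes, closing the shutter between readings.

2. Lower the detector voltage until the wild-type plateau occupies under 1% of the range, then fix the voltage and slits. At your present setting, a late rise would saturate and resemble a plateau.

3. Take a starting circular dichroism spectrum, and incubate spare samples for spectra and electron microscopy at 200, 400 and 600 h. Fibrils can thicken and gain β-sheet at constant fluorescence.

4. From 400 h, consider stopping only if every variant has risen and flattened. A sensible but unvalidated test is that each cuvette's 12 h medians over the last 100 h span less than 5% of its total rise. Any new rise restarts that clock. At 600 h, extend the booking or report unfinished samples as still rising or not detected.

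5. Plot each trace logarithmically, give every transition's midpoint and height, and rank at several shared times.

6. Verify late rises with independent protein preparations, a stronger β-sheet signal near 218 nm and visible fibrils. Ordering the two mutants will need replicates. If you want yield, measure the remaining soluble protein, because brightness does not give it.

These timings come from one laboratory's plates and do not guarantee completion. Treat your first cuvette run as a pilot, and let the slowest variant's last transition guide later bookings.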